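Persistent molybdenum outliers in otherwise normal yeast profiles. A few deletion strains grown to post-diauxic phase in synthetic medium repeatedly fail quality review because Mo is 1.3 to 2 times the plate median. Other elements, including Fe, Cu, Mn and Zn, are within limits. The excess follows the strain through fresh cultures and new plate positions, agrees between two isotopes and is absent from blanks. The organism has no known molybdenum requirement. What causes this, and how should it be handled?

The excess is most likely real and may signal iron deficiency, even with normal total Fe. Standard yeast nitrogen base supplies about 1 µM molybdate, and cellular Mo can vary while essential metals stay steady. The checks already made argue against contamination and interference, and a biomass error would shift the other elements too.

The plausible causes, in the order to test, are:

1. Iron uptake, or the copper supply it depends on, is impaired. Under these conditions, fet3, ftr1 and ctr1 deletions can raise Mo alone, though in other media Fe or Cu may fall. The mechanism is unknown, and Mo is only a tentative marker.
2. Mitochondria are defective. This often lowers K and Mn too, but can raise Mo alone.
3. The strains differ in growth stage or medium pH at harvest. Mutants pass the diauxic shift at different times, and unbuffered medium falls to around pH 3, which favours molybdate binding to cells.
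4. Uptake through sulfate permeases is increased, particularly in low-sulfate medium, since molybdate resembles sulfate. Compare against a control with the same MET15 status, and test whether extra methionine, which represses these permeases, removes the excess.
5. An altered wall or clumping retains more Mo on the surface. A brief, cold wash in neutral buffer should reduce this, whereas EDTA is aimed at cations.

First compare the outliers with wild type and a fet3 deletion for growth with the iron chelator BPS and induction of an iron-regulon gene such as FIT3. Test whether extra iron or copper normalises Mo, and patch onto glycerol with and without each. Rescue points to metal supply, while failure on glycerol despite supplements suggests a mitochondrial defect.

If these tests are normal, grow the outliers and wild type in triplicate in the usual medium and in medium buffered to pH 6 with 50 to 100 mM MES. Sample at mid-log and the usual endpoint, recording OD and pH, and split the endpoint samples between the two washes. Try methionine if the excess survives.

Meanwhile, accept the profiles with a flag for reproducible high Mo and possible iron deficiency, and stop rerunning them. Base quality failures on blanks, internal standards and replicate agreement, and report Mo as a phenotype, with limits drawn from its own spread. Check whether the deleted genes share a pathway.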